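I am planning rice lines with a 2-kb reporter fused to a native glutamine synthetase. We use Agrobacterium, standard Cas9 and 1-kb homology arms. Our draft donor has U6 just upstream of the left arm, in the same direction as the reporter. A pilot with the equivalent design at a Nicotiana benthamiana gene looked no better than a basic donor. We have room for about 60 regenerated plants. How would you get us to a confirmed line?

Settle where U6 goes before using that space. A promoter that does nothing on the left can improve knock-in severalfold from the right, and a basic donor could easily give you 60 plants without an event.

1. Prepare matched donors with no promoter, with forward U6 outside the left arm, and with reverse U6 outside the right arm. Put guide sites around each entire module to free it from the T-DNA. Keep U6 despite the insert length, since opening the duplex may not take a full-length transcript.

2. Infiltrate leaves using the same nuclease and guides throughout, with an intron-containing, in-frame reporter. At two days, calculate each donor's activity divided by promoterless activity. Do at least three independent experiments.

3. Log any failure against that particular position and orientation, and proceed with the best donor. Your pilot gene cannot establish the better end in rice. If you cannot screen the actual target, use right-end reverse.

4. Consider the staggered-cutting vCas9 and donor tethering. To tether, flank the donor with piggyBac terminal repeats and attach integration-defective piggyBac transposase to the Cas9 C-terminus, because an N-terminal fusion can impair cutting. Each addition may roughly triple transient signal, but the gains do not multiply. With all three features, something near one stable knock-in per ten plants is a tentative planning figure.

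5. Regenerate ln(0.05)/ln(1−p) plants for a 95% chance of at least one event at frequency p. You need about 100 at 3%, or 32 at 9%, so your limited space favors the combined system.

6. Sequence both junctions using primers outside the arms. Then verify the full-length insertion and its segregation in progeny.

Evidence for the placement effect is thin, and it does not distinguish position from orientation. Add an inactive-promoter control before crediting any gain to transcription.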